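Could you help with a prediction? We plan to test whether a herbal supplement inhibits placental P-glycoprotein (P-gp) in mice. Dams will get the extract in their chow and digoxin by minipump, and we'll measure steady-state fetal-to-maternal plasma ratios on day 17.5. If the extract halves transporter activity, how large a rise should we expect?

Your prediction depends on the probe having to cross the membrane where the pump sits. Any molecule with a second route responds weakly to the pump, because much of its traffic never meets it.

Mouse placental P-gp lies between two syncytial layers joined by gap junctions. Digoxin, which is narrow and crosses membranes poorly, probably slips through those junctions, although it is an excellent probe in brain. Expect a rise below 20%, easily mistaken for no interaction.

Use bulky, lipophilic paclitaxel instead, for which the predicted rise is about 75%. Start at about 3 µg/h subcutaneously for 48 hours, and verify the plateau. Measure protein binding by equilibrium dialysis in both diet groups, then multiply each total ratio by the fetal unbound fraction divided by the maternal one.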